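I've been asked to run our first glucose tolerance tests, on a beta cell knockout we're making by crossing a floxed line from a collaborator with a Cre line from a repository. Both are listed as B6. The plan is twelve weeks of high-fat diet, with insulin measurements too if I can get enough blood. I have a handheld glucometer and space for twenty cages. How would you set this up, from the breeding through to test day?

First genotype each breeder from both lines for Nnt, since "B6" covers J and N, animals within a line can differ, and the J deletion can reduce insulin secretion. Fix one allele while breeding toward Cre-positive flox/flox crossed with flox/flox. You can stop testing Nnt once both parents are homozygous for that allele. Compare littermates, add Cre-only controls, and check whether your Cre carries the hGH minigene, which itself alters beta cells.

Aim for 10 to 12 per genotype per sex, staggering cohorts to fit your cages. Start 60% fat diet at eight weeks.

On test day, fast six hours and inject 20% glucose intraperitoneally at 1 g/kg, since 2 g/kg can exceed your meter's range. Read tail glucose at 0, 15, 30, 60 and 120 minutes. Collect 20 µL into EDTA at 0, 15 and 30 for an ultrasensitive plasma insulin ELISA. Practice first, and start mice three minutes apart in batches of five.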